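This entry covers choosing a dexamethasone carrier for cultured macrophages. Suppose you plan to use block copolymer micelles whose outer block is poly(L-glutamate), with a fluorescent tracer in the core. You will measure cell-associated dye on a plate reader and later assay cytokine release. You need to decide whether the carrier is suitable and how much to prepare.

Most people would borrow a dose from another poly(L-glutamate) carrier. However, attachment can reverse this polymer's effect. In at least one ovarian cancer line, dense end-grafting lowers anionic liposome association about tenfold, whereas layering over poly(L-arginine) raises it about tenfold. Micelles also tether their chains by one end, which is a reason to test them in macrophages. The result could go either way, since anchored hyaluronan improves liposome uptake in CD44-rich liver cancer cells.

1. Prepare fluorescent bare anionic liposomes alongside the micelles. This reference matters most, because a micelle signal alone cannot show whether a simpler carrier would do better. The comparison ranks whole carriers, as their cores also differ.
2. Coat some liposomes with poly(L-arginine) and then 100-residue poly(L-glutamate). This is the default format for targeting with this polymer.
3. Apply equal amounts, such as 1 µg/mL of lipid or micelle material for 4 hours, so that dose does not decide the ranking. Confirm that the micelles stay assembled at that dilution.
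4. Include untreated cells and particle-treated wells without cells, to reveal autofluorescence and sticking to plastic.
5. Wash, read, and subtract both backgrounds, counting the plate blank only once. Divide by each stock's fluorescence per microgram so that brighter particles gain no advantage.
6. If the micelles equal or beat the bare reference, allow no extra material. If they fall far short, try 3, 10 and 20 times the dose with a viability assay, because more material may not restore the signal.
7. Check cytokine suppression with the leading carrier. Fluorescence counts bound and internalized particles together, so it does not establish drug delivery.

Use the micelles if they hold their own and deliver active drug. Retain weakly associating ones only if you need that format, signal scales with dose and the macrophages stay viable. Otherwise, move to bare or layered liposomes.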